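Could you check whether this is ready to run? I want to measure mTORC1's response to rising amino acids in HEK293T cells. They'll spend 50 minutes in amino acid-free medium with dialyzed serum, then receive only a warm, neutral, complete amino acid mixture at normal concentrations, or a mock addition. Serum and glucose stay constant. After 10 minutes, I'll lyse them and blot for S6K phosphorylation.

You'll credit a whole difference to one input, which misleads when the treatment also blocks something else feeding the readout. In sea urchin embryos, for instance, high doses of the BMP inhibitor Smad6 also suppress responses to a second signal, Nodal, exaggerating BMP's apparent role.

For mTORC1, the corresponding risk comes from raising amino acids with cycloheximide. That also stops replacement of NPRL2, an apparently short-lived part of the inhibitory GATOR1 complex, and may inflate the response. But this requires a translation block, and your amino acids come straight from the pipette. Run it as written, comparing phospho-T389 over total S6K between refed and mock-treated cells.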